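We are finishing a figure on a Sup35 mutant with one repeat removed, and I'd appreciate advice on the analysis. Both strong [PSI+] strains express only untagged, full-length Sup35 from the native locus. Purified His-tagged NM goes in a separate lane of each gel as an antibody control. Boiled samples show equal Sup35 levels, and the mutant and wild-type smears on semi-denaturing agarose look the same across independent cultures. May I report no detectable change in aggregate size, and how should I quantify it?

Yes, you may. Tagged NM becomes a concern when cells express it alongside the full-length protein. There it can enter the aggregates and hide a mutation's effect on size, even from one native-promoter copy with the same mutation. Your tagged NM is a purified control in its own lane and was never in the yeast. Your strains therefore show the mutation's own effect, and you can analyze the blots in the normal way.

1. Select unsaturated images in which mutant and wild type ran on the same gel. Leave the control lane out of the size analysis.
2. Subtract local background, plot signal against distance from the well, and scale each lane to its total signal.
3. Record the distance that divides each smear's signal in half. Calculate the mutant's difference from wild type within each gel.
4. Summarize those differences with a confidence interval, treating independent cultures as the replicates. Show the boiled samples too, so readers can see that protein levels match.
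5. State that removing the repeat caused no detectable change in the size of SDS-resistant aggregates in this prion variant and strain background.

That is enough for the figure. If the paper also discusses fragmentation, support the absent shift with a separate test in the same strains. Deplete seeds in 3 mM guanidine hydrochloride for about 12 hours, stopping short of curing, then wash and count seeds during recovery. You can also measure soluble Sup35 as the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by the signal after 100°C. Assuming unchanged conversion, impaired fragmentation would show as slower recovery, more soluble protein and larger aggregates. Neither measurement requires a tag or a new strain.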